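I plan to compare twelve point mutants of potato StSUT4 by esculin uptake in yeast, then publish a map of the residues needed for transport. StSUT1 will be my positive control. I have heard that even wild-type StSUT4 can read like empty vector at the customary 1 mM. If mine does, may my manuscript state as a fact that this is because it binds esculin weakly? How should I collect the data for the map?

Each reading is transporter-driven uptake added to the cells' background, and at 1 mM, working StSUT4 can add too little to see, even while StSUT1 glows. You can state that plainly. Call low affinity for esculin the likely explanation, however, because slow turnover or scarce protein at the cell surface could also be responsible. A stronger signal with more substrate would not by itself settle the cause.

Your map needs a measurable wild type, or harmless and damaging substitutions will look alike. Begin with 8 mM esculin, fully dissolved in 25 mM phosphate at pH 5. Shake for an hour at 30 °C, wash twice, and divide fluorescence by OD600. Subtract empty vector treated identically.

Laboratories differ in what they find, so first put wild type, StSUT1 and vector on one plate at 1 and 8 mM, alone and with 20 mM sucrose or sorbitol. Score all twelve mutants at the lowest concentration where wild type exceeds vector and sucrose specifically reduces its signal, and write "probably reflects low affinity" in the manuscript.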